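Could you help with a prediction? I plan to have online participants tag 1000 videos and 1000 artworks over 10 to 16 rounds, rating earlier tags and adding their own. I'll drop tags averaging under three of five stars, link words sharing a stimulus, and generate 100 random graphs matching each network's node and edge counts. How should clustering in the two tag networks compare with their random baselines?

Let's draw one video with, say, eight surviving tags. Linking them gives us 28 edges, with every possible triangle closed. A word used only on that video has a local clustering coefficient of exactly one. Words used across many stimuli score lower because they join groups that otherwise rarely meet.

Now we scatter the same number of edges at random, so expected clustering equals edge density. As a rough illustration, 2000 words and 20,000 to 25,000 distinct edges give us about 0.01.

Could showing earlier tags and pruning poor ones create the difference? Both encourage agreement and could shrink the vocabulary, but independent, unpruned tags would still form these fully connected groups. To erase the gap, we would need almost every stimulus reduced to two tags, or a vocabulary so small that most words co-occur. Neither is likely with this many rounds and such varied material.

We should also ask how much the gap can tell us. Because our linking rule supplies triangles, even meaningless tags would beat this baseline. That leaves the prediction intact, but a claim about semantic organisation would need another comparison: shuffling tags among stimuli while preserving word frequencies and tags per stimulus, then rebuilding the network.

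So we should expect both networks to be far more clustered than all 100 of their random graphs. Mean local clustering should be roughly 0.6 to 0.8 against something near 0.01, a difference of tens of times. The design alone doesn't tell us whether videos or artworks will score higher.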